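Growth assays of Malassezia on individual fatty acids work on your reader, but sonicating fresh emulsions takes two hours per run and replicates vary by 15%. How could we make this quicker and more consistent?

I'd replace the emulsions with fatty acids dissolved in detergent micelles. That removes both the sonication and the variable droplet size, which is probably behind much of your scatter.

1. Make 50 to 100 mM stocks in ethanol, warming as needed. Store aliquots in glass at -20°C, with unsaturated acids protected from air and light.
2. Prepare medium with 1% Tergitol NP-40 (not Nonidet P-40). Unlike Tweens, it has no ester bond for Malassezia to release fatty acids from. Avoid Brij 58, the usual Saccharomyces carrier, as M. furfur and M. pachydermatis fail to grow in it even with palmitic or oleic acid.
3. Stir the stock into medium at about 50°C, then cool. Start at 0.5 to 1 mM, keeping ethanol constant and at most 1%.
4. Use washed inoculum of a fixed age, let clumps settle briefly, and adjust the OD of the upper suspension.
5. Dispense from one inoculated master mix per condition, and fill the edge wells with water.

Run one plate against your current method, including detergent-only and cell-free wells. Add Tergitol to a known good medium too, to check that your strains tolerate it, as other species may differ. If they grow poorly in either test, use fatty acids complexed to fatty acid-free BSA at about 3:1, which can be frozen in batches.

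If scatter persists, variable cell-free wells point to precipitation, while steady blanks suggest clumping. Reading several positions per well helps with the latter.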